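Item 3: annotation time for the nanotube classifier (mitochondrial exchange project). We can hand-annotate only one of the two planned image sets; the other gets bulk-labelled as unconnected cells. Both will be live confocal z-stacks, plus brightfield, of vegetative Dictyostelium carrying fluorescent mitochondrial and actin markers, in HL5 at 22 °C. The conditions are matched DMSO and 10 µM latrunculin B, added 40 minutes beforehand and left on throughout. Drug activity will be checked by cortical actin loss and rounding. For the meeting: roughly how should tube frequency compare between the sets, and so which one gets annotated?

Bulk labelling is safe only if connections are rare in that set compared with the annotated one. The tempting choice is latrunculin, since 10 µM for 40 minutes should strip much of the cortex, and leaving it on prevents washout recovery. Rounding and actin loss will confirm that, but neither tells me whether membrane still joins two cells.

The number of tubes visible is roughly their formation rate multiplied by their lifetime. Vegetative Dictyostelium crawl several micrometres a minute, covering a body length in a few minutes, so untreated connections should be stretched and broken quickly. Latrunculin suppresses new protrusions, but it also stops the movement that breaks connections. If formation fell fivefold while lifetime rose from two minutes to twenty, the count would double. Those numbers are illustrative, but they show how little the drug's mechanism guarantees.

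There is also a ready supply of membrane. A spread cell that rounds up withdraws by micrometres from its contacts and can leave strands behind, and membrane detached from the cortex is easier to draw into tubes. These need no actin core. With a cycle of eight to ten hours, about 7–8% of cells also reach division during the pretreatment, and a few caught late could retain bridges. Such structures may not exchange mitochondria, but a classifier will see connections, and the actin channel alone could miss them.

I therefore expect tubes in the treated set to be at least comparable in frequency, and quite possibly more common, though I cannot defend a precise ratio. Calling them all unconnected risks teaching the classifier that round cells never connect, building the presumed drug effect into the result.

My recommendation for the meeting is to annotate the latrunculin set, using brightfield alongside fluorescence. Before bulk labelling DMSO, I would inspect about a hundred neighbouring pairs from it. If connections are absent or around one percent, I would accept that label noise. If they are more common, I would keep the inspected pairs and leave the remaining DMSO images out of training.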